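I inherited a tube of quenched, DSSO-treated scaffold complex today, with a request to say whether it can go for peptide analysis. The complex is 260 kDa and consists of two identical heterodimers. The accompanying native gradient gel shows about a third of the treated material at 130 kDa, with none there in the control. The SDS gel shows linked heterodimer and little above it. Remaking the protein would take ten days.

A pattern like this can develop when DSSO links partners within each half, leaves the central contact unbridged, and the halves then separate during electrophoresis. Lysine modification might loosen that contact, though this is only a hypothesis. I therefore can't tell from these gels what is in the tube.

What I need is a size-exclusion comparison. I'll pick a resin that distinguishes 130, 260 and 520 kDa, equilibrate it in physiological buffer, and load untreated and treated complex at matching concentrations. Should the treated material elute with the control, I'll digest that peak, even if it splits on another gel. Should extra peaks appear, I'll save the well-separated intact fractions and request new protein only if the yield is inadequate. If the control itself falls apart, I'll need a different solution measurement at the working concentration.

I won't add more DSSO just to chase a fully linked band. A small or lysine-free central interface would explain its weakness, and the linked heterodimer shows that the reagent worked.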